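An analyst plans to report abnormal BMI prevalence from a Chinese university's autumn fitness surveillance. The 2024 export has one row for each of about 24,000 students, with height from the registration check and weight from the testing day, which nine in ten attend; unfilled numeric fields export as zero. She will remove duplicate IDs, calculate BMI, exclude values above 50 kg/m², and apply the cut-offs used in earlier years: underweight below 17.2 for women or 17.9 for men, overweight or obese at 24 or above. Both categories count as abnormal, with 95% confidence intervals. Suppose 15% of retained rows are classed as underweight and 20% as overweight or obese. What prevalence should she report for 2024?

The obvious reading is 15% plus 20%, giving 35% abnormal.

Implausibly low weights could undo that, since her screen has no lower limit. A few mistyped values under 35 kg would barely matter among 24,000 students, but here there is a systematic source. The one in ten who missed testing have a registered height and a weight exported as zero. Their BMI is zero, which passes the screen and counts as underweight.

Those roughly 2,400 absentees make up about two-thirds of the 3,600 apparently underweight students. Removing them leaves about 1,200 underweight (5.6%) and 4,800 overweight or obese (22.2%) among 21,600 who were weighed. She should recode zeros as missing, add a plausible lower limit and recalculate from the exact counts.

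The 35% figure therefore does not hold. She should report about 28% abnormal among measured students (6,000 of 21,600, or 27.8%, with an approximate 95% confidence interval of 27.2–28.4%), stating that about 10% had no recorded weight.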